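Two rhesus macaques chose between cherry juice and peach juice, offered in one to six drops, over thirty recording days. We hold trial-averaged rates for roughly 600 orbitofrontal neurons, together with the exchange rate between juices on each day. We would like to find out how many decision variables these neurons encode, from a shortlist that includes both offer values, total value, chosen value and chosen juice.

Begin with a neuron firing at a + bx plus noise, where x is one variable across trial types. Centred and scaled to unit length, its response lies near the normalised +x or −x. If cells form classes, which category-free simulations can test, spherical k-means on responses and their mirror images should find those directions. Assigning responses to their nearest signed candidate should give a matching partition, so adjusted mutual information (AMI) between the partitions ranks candidate subsets.

However, the cosine between two candidates equals their correlation, placing chosen and total value close together. Both also move with the daily exchange rate. Nearby, broadened clusters can merge, after which a real extra variable may lower the chance-corrected score. The AMI maximum therefore tends to undercount, perhaps by half, though that figure has little evidence behind it.

It follows that the count needs another source. Add regression variables while each explains at least 5% more of the responses, then report the highest-AMI subset of that size. Check recovery on simulated neurons with your correlations, noise and exchange rates.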